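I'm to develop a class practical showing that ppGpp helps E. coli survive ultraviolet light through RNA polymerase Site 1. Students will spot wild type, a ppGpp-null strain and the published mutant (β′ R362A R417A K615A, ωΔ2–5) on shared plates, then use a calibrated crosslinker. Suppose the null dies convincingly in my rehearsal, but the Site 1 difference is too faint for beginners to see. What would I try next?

An ageing lamp would be anyone's first suspect, but calibration and a dying control would exclude it. I am, however, taking "mutant" to mean "nonfunctional" when the protein is still there with most of its parts. Hampering something can leave plenty of capacity for a strong signal to draw on. I remember that mouse cells whose damage regulator p53 is held down by an inhibitory protein still turn on its targets after sustained DNA damage, probably because the restraint is incomplete.

My signal is ppGpp, and my hampered protein has mainly lost contacts with its phosphates. The residues that recognise guanine remain. Perhaps they hold enough ppGpp to protect the cells, though I have no measurement of that. Students would see good survival and conclude that Site 1 hardly matters.

So I would change the allele, since this one badly undersells the site. I need β′ K615A I619A D622A Q623A, with ω untouched. That removes packing against guanine, recognition of its edge and one backbone contact, and brings sensitivity close to the ppGpp-null level. I'll rehearse it across doses beside both controls. Before offering the class any explanation of a faint phenotype, I'll compare radiolabelled ppGpp binding in purified wild-type and mutant elongation complexes.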